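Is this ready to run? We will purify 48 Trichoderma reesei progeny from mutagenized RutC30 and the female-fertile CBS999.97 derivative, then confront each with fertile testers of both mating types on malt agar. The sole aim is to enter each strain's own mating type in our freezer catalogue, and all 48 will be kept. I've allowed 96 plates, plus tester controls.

With a mutagenized parent, I always ask whether the plan relies on the proportions among surviving offspring. Lost meiotic products can make linked alleles uncommon, which is probably why this pair gives only about 27% MAT1-2. Anyone needing a fixed number of that type must size the batch from that overall frequency.

You will very likely see the imbalance too, but you have no quota to fill. Each catalogue entry comes from that strain's own reaction with the testers, which doesn't depend on how many siblings share its type. Every strain also takes two plates, whatever the split.

Go ahead with the 48 isolates and 96 plates, and record each strain as the type opposite to the tester with which it fruits.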